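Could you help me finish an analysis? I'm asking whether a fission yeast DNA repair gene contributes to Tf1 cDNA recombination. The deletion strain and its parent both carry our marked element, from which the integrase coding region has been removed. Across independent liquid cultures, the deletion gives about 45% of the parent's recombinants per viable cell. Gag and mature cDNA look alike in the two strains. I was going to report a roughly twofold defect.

A quick reading could wrongly dismiss your 45% as the level expected of Tf1 without integrase. Losing that protein does lower recombination, beyond the effect of losing catalysis. This matters when a host mutant has intact integrase and its control has none, and it then calls for a stable, catalytically dead control. Your two strains carry the same integrase-free element, so that loss is already included in the parent's value. Your comparison stands.

I would finish as follows.

1. Divide the deletion's mean frequency by the parent's, and calculate a confidence interval using independent cultures as replicates. Apply no further baseline adjustment.

2. Quantify the Gag and cDNA blots against loading controls to support your impression that expression and reverse transcription are normal.

3. Restore the gene and check that recombination recovers.

If these checks hold, report a roughly twofold reduction in cDNA recombination. Leave the precise step open, since normal total cDNA does not show that it reaches the nucleus. Either delivery or recombination itself could be affected.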